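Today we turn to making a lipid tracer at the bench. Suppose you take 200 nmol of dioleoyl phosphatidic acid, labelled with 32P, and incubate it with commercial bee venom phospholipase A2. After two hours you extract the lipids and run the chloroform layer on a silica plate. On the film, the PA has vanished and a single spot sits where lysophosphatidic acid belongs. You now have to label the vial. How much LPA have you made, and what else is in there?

The film cannot tell you. Bee venom PLA2 can convert some LPA to monoglyceride, probably through a contaminating phosphatase. The label washes away as phosphate, while the monoglyceride stays in your chloroform, invisible to film. Nobody has established a typical loss, so measure yours. Divide the LPA counts by the PA's decay-corrected specific activity to get the amount. Then run another plate in hexane/diethyl ether/acetic acid, 60:40:1, beside monoolein and oleic acid, and stain with primuline. Until then, write "crude LPA with fatty acid and possibly monoglyceride."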